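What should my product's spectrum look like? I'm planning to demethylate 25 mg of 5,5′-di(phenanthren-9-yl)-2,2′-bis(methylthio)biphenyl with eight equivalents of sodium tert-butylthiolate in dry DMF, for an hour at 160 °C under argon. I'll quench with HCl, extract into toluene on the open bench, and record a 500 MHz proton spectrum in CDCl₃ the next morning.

Any prediction depends on whether that fierce mixture performs only the reaction it was picked for. Whatever makes a molecule can often modify it further, so you collect a close relative. Biologists meet this when a cell lysate both makes a protein and adds phosphates to it, skewing later measurements of its degradation.

Your thiolate likewise has an hour to do more than remove methyls. If it does, a symmetrical spectrum without SMe or SH could persuade you that air had simply produced the disulfide.

My leading candidate is the dibenzothiophene. Under these conditions, this kind of biaryl can lose one sulfur and cyclize as its main reaction, though precedent is sparse and the mechanism unproven. Expect its bay protons well downfield, roughly δ 8.2–8.7, with couplings of about 2 Hz or less. Phenanthrene has downfield protons too, but with larger splittings.

Before drawing anything, establish the sulfur count by soft-ionization HRMS. Look for starting mass minus 62.019, against minus 30.047 for the disulfide and minus 28.031 for the dithiol. If the light ion could be a fragment, get a sulfur analysis.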